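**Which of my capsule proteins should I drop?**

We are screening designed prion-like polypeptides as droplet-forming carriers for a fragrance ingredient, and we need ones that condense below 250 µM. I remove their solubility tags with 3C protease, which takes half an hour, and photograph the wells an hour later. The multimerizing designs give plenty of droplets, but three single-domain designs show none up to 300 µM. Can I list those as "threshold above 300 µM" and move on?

**Best answer:** Keep all three for now, and write "no droplets at 90 minutes; threshold undetermined." Removing the tag can be quick while condensation is very slow. Weakly associating prion-like chains may look empty under the microscope for 10–12 hours at concentrations that later give droplets, so you could be discarding usable designs.

Rerun the whole panel at a fixed temperature, sealing the wells as soon as the protease goes in. Rank everything at one time point, no earlier than 12 hours. Your designs may be slower still, so check at 24 hours that the boundaries have stopped dropping.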